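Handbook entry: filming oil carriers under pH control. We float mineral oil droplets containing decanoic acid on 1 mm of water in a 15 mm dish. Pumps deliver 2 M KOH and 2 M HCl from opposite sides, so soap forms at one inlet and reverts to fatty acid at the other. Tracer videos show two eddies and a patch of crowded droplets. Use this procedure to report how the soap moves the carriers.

1. Estimate buoyant speed as Δρgh³/(48μL), using density difference Δρ, gravity g, depth h, viscosity μ and width L. Here it could approach 1 mm/s before dilution, so flow away from the soap source does not establish surface tension (Marangoni) driving.
2. Repeat without decanoic acid, keeping both feeds, depth and pump rate unchanged. This is the essential control, because molar feeds can produce paired eddies without any soap.
3. Score circulation and clustering separately. Average tracer velocities over about two minutes and record where droplets gather. The feeds may cause the eddies while soap causes the crowding. Compare speeds too, because soap may strengthen an existing flow.
4. Swap the inlets to confirm that the pattern follows the solutions.
5. Replace each feed with water, then both, to reveal what pumping contributes. This removes chemistry and density contrast together, so it cannot distinguish them.
6. Match feed and bath densities using an additive with little surface activity. Buoyant flow should weaken. Until then, buoyancy remains unproven, because heat and salt gradients survive step 2.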